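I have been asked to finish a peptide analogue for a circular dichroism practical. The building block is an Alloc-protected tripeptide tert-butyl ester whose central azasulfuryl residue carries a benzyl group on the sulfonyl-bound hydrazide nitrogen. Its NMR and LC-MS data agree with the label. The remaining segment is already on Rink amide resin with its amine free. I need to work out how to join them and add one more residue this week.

Is there any reason not to activate this as an ordinary fragment? These tripeptides give trouble when the sulfonyl-bound hydrazide nitrogen carries hydrogen, as it does in azasulfurylglycine. The activated acid can then deliver just its N-terminal residue to the resin or close to a sulfahydantoin. Deprotonation is the suspected trigger, though that is unproven, and temporary Fmoc on that nitrogen is the remedy.

In my compound, benzyl already occupies that position. There is no proton to lose there and nothing for Fmoc to replace, so I will couple directly, working at room temperature.

1. I will cleave the tert-butyl ester with 1:1 TFA/dichloromethane for 1.5 hours, then evaporate thoroughly to avoid carrying TFA forward.
2. I will swell the resin in DMF and shake it for 18 hours with the acid, DIC and HOBt, using 1.25 equivalents of each.
3. After washing, I will run a Kaiser test for leftover amine and cleave a few beads for LC-MS to confirm the product's identity. Then I will cap with acetic anhydride.
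4. I will remove Alloc using 0.2 equivalents of Pd(PPh3)4 and 7 equivalents of dimethylbarbituric acid in 3:2 dichloromethane/DMF, in two treatments of 2 hours each.
5. I will wash with 0.5% sodium diethyldithiocarbamate. This clears residual palladium and matters for the next coupling, so I must not skip it.
6. I will attach the last amino acid by our standard cycle and remove its N-terminal protecting group. Finally, I will cleave the peptide, purify it by HPLC and confirm its mass.

No alkylation on the resin is needed, because the side chain arrives with the building block. For a single target, installing it in solution was the sensible choice. I can start the ester cleavage this morning and leave the coupling running tonight.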